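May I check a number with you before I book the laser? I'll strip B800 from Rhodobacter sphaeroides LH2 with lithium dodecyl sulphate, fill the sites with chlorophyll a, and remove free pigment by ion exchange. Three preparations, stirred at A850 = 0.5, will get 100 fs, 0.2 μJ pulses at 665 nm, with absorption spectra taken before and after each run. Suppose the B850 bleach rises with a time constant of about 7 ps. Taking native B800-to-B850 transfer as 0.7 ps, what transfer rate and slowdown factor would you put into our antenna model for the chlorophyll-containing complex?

Let me first check that the rise really belongs to chlorophyll a. Could 665 nm excite B850 directly? That wavelength is on the chlorophyll Qy band, but in the trough between the bacteriochlorophyll Qx band near 590 nm and its near-infrared Qy band, so direct excitation should be minor. More decisively, it would bleach B850 within the roughly 100 fs pulse. That gives a small step at time zero and cannot produce a 7 ps rise.

Free chlorophyll has been removed, and any trace in separate micelles would be too distant to transfer that quickly. Chlorophyll's own decay takes nanoseconds, so correcting for it changes the rate by well under 1%. The rise time is therefore effectively the transfer time, and slower transfer makes sense because chlorophyll emission overlaps B850 absorption much less than B800 emission does.

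Taking the reciprocal of 7 ps, I would enter about 0.14 ps⁻¹ (1.4 × 10¹¹ s⁻¹), against the native 1.4 ps⁻¹, which is a tenfold slowdown.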